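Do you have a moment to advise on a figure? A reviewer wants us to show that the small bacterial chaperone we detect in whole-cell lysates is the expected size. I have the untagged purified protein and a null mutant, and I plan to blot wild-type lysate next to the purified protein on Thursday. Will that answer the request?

Add a lane of purified chaperone mixed into null-mutant lysate. Whole-cell lysate slows CfaB in E. coli, and if your protein behaves similarly, a normal band would look oversized beside the pure standard. Match the mutant lysate to the wild type in buffer and cell density, use 500 ng of chaperone in both standard lanes, and load equal volumes. On Thursday, run pure standard, mixture, wild type and plain mutant in that order, and base your reply to the reviewer on how the wild-type band aligns with the mixture.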